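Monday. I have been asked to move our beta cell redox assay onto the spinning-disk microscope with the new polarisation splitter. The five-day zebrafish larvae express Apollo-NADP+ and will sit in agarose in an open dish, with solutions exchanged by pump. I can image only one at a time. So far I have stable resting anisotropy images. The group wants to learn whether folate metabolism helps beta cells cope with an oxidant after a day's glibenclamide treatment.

The new optics don't alter the biology, so my main decision is when methotrexate goes in. Putting it in with glibenclamide would be convenient. However, stress seems to expand the NADP+ pool, and hours of methotrexate may stop that by inhibiting NAD kinase. I would have no surplus left to detect. Shortening both treatments risks imaging before the cells adapt. I need long stress and a short, late block.

1. I will test the mount with 10 mM diamide. The standard timings assume microfluidic flow, so I must see oxidation level off and unstressed larvae recover in about five minutes.
2. Each stressed larva gets 20 µM glibenclamide for eight hours, with 50 µM methotrexate or vehicle added at hour seven. I will stagger both additions to match its imaging slot.
3. I will include unstressed controls, eight-hour methotrexate, and final-hour 200 µM UK5099, which should slow recovery by blocking pyruvate cycling. I want 10 to 15 fish per group, with a pilot to gauge the deficit.
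4. Recordings will run through five minutes of baseline, five of diamide and ten of washout.
5. I will fit the phases individually and take anisotropy at twenty minutes minus that at five as the plateau shift. Half-time is the time to half of that fish's own recovery. Pinning the fit to baseline would make a shortfall look like slowness.
6. I will compare absolute baselines and the depth and speed of the drops, and check that an unresponsive sensor variant stays flat.

Against stressed vehicle fish, I expect late methotrexate to give a lower plateau at a similar half-time. That deficit should vanish with continuous dosing and be absent without stress. Even then, I will have only drug evidence, so the kinase stays a hypothesis until we measure NADP pools.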